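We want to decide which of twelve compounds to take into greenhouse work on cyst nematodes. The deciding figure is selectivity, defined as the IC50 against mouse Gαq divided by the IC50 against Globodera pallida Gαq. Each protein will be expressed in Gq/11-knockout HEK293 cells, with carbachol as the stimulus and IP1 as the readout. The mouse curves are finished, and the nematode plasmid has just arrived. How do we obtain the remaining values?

Selectivity requires an IC50, which requires a response to inhibit: R = stimulated IP1 − unstimulated IP1.

Suppose R is proportional to f × c, where f is the amount of folded Gαq and c is its activation by receptors. This model is plausible but unproven. For mouse Gαq, both factors suffice. For a nematode protein, both may be tiny. The chaperone RIC-8A would raise f, and extra M3 receptor would raise c, yet either improvement alone could leave the product undetectable. Trying them separately would make you reject both.

Therefore, supply both from the start. Transfect 2.8 million cells with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine. Results vary between laboratories, so also pilot each addition alone and neither, all with matched controls lacking Gαq.

Require R to rise with carbachol and exceed its control in three independent transfections. Then choose a dose from that curve, fit the IC50 values and confirm by calcium mobilization. Calculate selectivity within each assay, noting any differences in transfection or agonist dose.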